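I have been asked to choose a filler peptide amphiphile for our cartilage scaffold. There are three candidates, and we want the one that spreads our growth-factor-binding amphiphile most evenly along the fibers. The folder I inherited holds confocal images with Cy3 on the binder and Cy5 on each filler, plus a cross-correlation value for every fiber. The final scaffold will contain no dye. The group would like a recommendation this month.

Before sorting those values, I need each pair imaged again with Cy5 on the binder and Cy3 on the filler. Reversing labels can alter both the mean correlation and its distribution, even at 5 mol% far from the β-sheet segment, so I cannot assume consistent labeling cancels the bias. If reversal reorders the fillers, or produces shifts rivaling their differences, the images cannot choose one. My recommendation will rest on two dye-free tests agreeing: circular dichroism departing from the composition-weighted pure signals, and the two monomers' hydrogen/deuterium exchange kinetics converging. Both suggest mixing.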